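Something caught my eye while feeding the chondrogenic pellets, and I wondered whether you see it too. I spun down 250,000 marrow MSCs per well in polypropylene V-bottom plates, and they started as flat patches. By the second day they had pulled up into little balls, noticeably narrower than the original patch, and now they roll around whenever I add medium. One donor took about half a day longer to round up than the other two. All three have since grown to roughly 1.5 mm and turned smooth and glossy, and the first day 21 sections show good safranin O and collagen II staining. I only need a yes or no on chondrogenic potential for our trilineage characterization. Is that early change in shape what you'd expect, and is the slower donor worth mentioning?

Yes, that's just what healthy pellets do. Spinning leaves a thin layer of cells, which then adhere to one another and contract into a ball over the first day or two. The ball is narrower because the same cells have gathered into a thicker shape, and it rolls because they don't attach to polypropylene. The later growth and gloss come from accumulating cartilage matrix.

Half a day is well within ordinary donor variation, and rounding time isn't a criterion for chondrogenic potential. I'd put it in your notebook and leave it out of the report. Provided each donor's sections show that safranin O and collagen II staining, score all three as positive.

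For the write-up, give the cell number, passage, induction medium and day 21 endpoint, with one image of each stain per donor and a scale bar. Include your no-primary control, and uninduced pellets if you ran them. Choose sections near the middle of each pellet, since glancing cuts mostly sample the fibrous outer layer and can make a good donor look weak.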